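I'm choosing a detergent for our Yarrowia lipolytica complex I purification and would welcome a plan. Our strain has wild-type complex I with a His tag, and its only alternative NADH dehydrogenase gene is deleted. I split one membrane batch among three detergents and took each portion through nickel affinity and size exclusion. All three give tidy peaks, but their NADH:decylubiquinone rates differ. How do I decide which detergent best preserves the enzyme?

Your present assay is suitable for this decision. In Yarrowia strains that express NDH2, variable amounts of that dehydrogenase can pass through both columns and inflate NADH rates, which is why people turn to deamino-NADH. With the gene deleted, your strain has none to carry over. Keep NADH and concentrate on making the comparison fair.

Begin by measuring protein with a method that tolerates all three detergents. Run equal loads on SDS-PAGE to compare purity and subunit patterns.

Make one assay buffer for all samples, containing 20 mM Tris-HCl at pH 7.5, 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS, and warm it to 32 °C. Dilute each enzyme to 0.5 µg/mL, allowing the same time in the lipid mixture. Add decylubiquinone to 200 µM, and give a matching set of wells 1 µM piericidin A.

Initiate turnover with 200 µM NADH and record A340 minus A380. Take the magnitude of the linear slope per minute and divide it by the product of 4.81 mM⁻¹ cm⁻¹, the path length in cm and the enzyme concentration in mg/mL. The answer is in µmol/min/mg. Subtract the inhibited rate to obtain the piericidin-sensitive activity, and record both values.

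Next, measure the flavin-site reaction with 100 µM NADH and 500 µM APAD⁺ in the presence of piericidin. Use A400 minus A450 and a coefficient of 3.16 mM⁻¹ cm⁻¹. Provided that quinone reduction is comfortably above background, the ratio of the two activities helps distinguish a sample containing less complex I from one whose quinone reaction has suffered.

Finally, repeat the purification on another membrane batch and reassay after your usual storage period. Choose the detergent that consistently gives the highest inhibitor-sensitive specific activity with an acceptable yield. You can read reproducible differences as effects of the detergent on your complex I preparation.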